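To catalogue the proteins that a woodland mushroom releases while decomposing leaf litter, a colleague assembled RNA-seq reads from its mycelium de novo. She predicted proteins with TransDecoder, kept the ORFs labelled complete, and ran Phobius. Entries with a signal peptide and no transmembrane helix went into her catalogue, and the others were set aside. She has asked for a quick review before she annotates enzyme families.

The entries set aside with a lone helix near the N-terminus deserve another look. "Complete" means that an ORF has a start and a stop, but TransDecoder may have picked a start upstream of the real one. With that false extension, a secreted enzyme's signal peptide can look like a transmembrane segment to Phobius, so a single pass undercounts.

She should restore and scan the 5′-partial ORFs too, since some may hold whole proteins. For every protein with no signal peptide and a helix starting in about the first 70 residues, she should search upstream from the helix to the nearest methionine, remove what precedes it, and repeat Phobius. Those that gain a signal peptide join the catalogue with a flag, while those lacking a methionine stay unresolved. The helix filter comes last.

The 70-residue limit is a guess, and the error rate is unknown. Because genuine anchors can also change category after trimming, she should align rescues with fungal homologs and distrust any cut that removes conserved sequence.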